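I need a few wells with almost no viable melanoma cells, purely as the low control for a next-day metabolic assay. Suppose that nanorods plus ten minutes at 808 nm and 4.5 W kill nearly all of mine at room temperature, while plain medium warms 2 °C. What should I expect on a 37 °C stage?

You're carrying a laser setting to a warmer start, which leaves cells less headroom before heat damage. Probably in part for that reason, particle-free cells can tolerate only a third to a fifth as much power at 37 °C, however safe the bulk warming looks. Your laser may well kill cells without help from the rods.

That misleads people who need to attribute death to particles. You only need the cells dead, and additional injury pushes in the direction you want. Expect a signal close to the blank. Keep 4.5 W, irradiate for the usual ten minutes, and read the wells the next day.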